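Gadolinium subtraction is supposed to measure a neuron's inward sodium leak: block it and see how much current disappears. But when external calcium and magnesium fall, gadolinium probably removes an unidentified outward current too. Near resting voltage the losses partly cancel, and the leak looks small. What I take from this is that a feeble response to a reagent can hide two substantial, opposed effects.

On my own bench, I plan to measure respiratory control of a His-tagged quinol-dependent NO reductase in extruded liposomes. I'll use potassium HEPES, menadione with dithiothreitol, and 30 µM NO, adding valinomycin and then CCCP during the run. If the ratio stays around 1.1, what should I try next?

My number would also be a net response. Relief from the gradient corresponds to the leak I want to see, and any slowing of catalysis to the opposing current. Valinomycin does directly inhibit at least one of these reductases, so I could waste weeks remaking good vesicles.

The neuron method moves to a voltage where interference seems minimal, whereas I can drop the offending reagent. First I'll measure detergent-solubilised enzyme with each ionophore and the mixture, dividing by the solvent rate. A protonophore scoring near 1, probably 10 µM CCCP, will then go alone onto fresh liposomes. Excess NO can also curb the uncoupled rate disproportionately, so I'll let separate coupled and uncoupled runs finish and compare their slopes at equal NO, near 5–10 µM.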